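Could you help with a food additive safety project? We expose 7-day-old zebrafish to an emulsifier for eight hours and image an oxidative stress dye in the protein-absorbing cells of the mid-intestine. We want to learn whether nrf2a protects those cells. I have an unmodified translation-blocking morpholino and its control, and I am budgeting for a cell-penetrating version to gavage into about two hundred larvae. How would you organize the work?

Try simple immersion before buying anything. These cells are strongly pinocytic, and enough unmodified oligo gets beyond their endosomes to work, so conjugation and gavage probably add needless cost and handling.

1. On day 6, transfer siblings into fish water containing 20 µM targeting or control morpholino.
2. After 24 hours, add the emulsifier, holding the oligo concentration steady for all eight hours.
3. Quantify the dye only in the pinocytic segment, where uptake is confined.
4. Anticipate a partial reduction, and verify it by measuring the protein there, since the method's track record is short.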